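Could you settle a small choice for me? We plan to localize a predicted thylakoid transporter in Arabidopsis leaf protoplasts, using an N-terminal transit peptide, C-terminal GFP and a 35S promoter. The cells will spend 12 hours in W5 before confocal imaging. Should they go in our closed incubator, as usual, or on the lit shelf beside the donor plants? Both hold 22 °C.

Most people would worry about GFP masking the transit peptide, but yours is at the opposite end. I am more interested in the fact that your protein has further to travel after import, and you are trusting its address to get it there.

Transport also depends on the cargo and the condition of the cell, and a protein stranded along the way can appear to belong there. One fluorescent NADPH sensor, for example, fails to accumulate in mitochondria despite a good address when its internal linker is long. Nobody knows why.

Your vulnerable stretch runs from stroma to thylakoid. If the transporter stops short, you could wrongly reject the prediction.

Choose the lit shelf, because light after transfection can decide where a thylakoid protein appears. The Sec channel subunit SCY1 is imported in darkness but stays stromal, probably because insertion needs the stronger proton motive force of illuminated thylakoids. Grow your donors on a reversed cycle of 12 hours light and 12 hours dark, so that the overnight incubation falls in their day. Since the evidence covers only that protein, put half your cells in the closed incubator, and run a stromal marker under both conditions. If the transporter overlaps chlorophyll only in light while the marker stays distinct, assign its location from the lit cells.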